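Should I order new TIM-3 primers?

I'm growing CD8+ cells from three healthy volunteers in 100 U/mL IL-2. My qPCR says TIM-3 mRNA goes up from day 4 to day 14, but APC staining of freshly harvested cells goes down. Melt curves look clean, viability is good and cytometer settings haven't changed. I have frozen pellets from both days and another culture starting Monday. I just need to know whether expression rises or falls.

Best answer: Hold off on the primers, because both readings could be correct. Your stain sees only the outside of the cell. By two weeks, these effectors can have much of their TIM-3 inside, so staining can weaken even as protein builds up.

First, lyse those pellets and immunoblot for TIM-3 with a loading control. That tests total protein, which mRNA can only support.

Next time, run paired tubes on both days with a fixable viability dye. Surface-stain both with saturating anti-TIM-3 on ice, wash, fix, permeabilize and block with serum. Give one another 30 minutes with the same APC conjugate and the other plain buffer, then wash twice. The restained tube reads total protein and its partner reads surface protein. Subtract each tube's fluorescence-minus-one median, divide day 14 by day 4 within each volunteer, and present both ratios.

Permeabilized cells are sticky, so titrate that second stain using a TIM-3-negative line. The evidence for this behavior is fairly thin, and you should trust the flow totals only once they agree with your blot.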